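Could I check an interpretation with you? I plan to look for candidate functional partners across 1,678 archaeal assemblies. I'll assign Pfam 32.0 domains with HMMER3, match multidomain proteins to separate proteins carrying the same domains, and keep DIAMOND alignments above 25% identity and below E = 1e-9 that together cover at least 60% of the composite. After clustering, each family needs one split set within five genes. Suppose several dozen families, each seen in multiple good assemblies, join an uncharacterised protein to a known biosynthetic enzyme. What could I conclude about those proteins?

I start by picturing the uncharacterised protein in its cell. In one archaeon it is translated on the same chain as a biosynthetic enzyme, so it is made whenever the enzyme is and goes wherever it goes. In another it is separate but encoded nearby, and probably made at the same time. Sequencing records that inherited arrangement, so no wait or transfer alters it, although the assembly cannot show whether the protein is active.

Could its relatives have drifted below 25% identity or beyond Pfam's recognition? Many probably have, but that shortens my list without undermining the families I find. It would matter only if I claimed completeness or interpreted absences.

Could the join be misleading? Assembly errors can fuse or split genes, but would have to recur across good assemblies, which is unlikely. A promiscuous domain could also link unrelated proteins, though the coverage and neighbourhood requirements should confine that to a minority.

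I would conclude that these proteins are credible candidate functional partners of their enzymes, probably acting in the same pathway or regulating it. Their exact activities, and whether the separate forms bind each other, remain to be tested. I would start with families whose split genes are neighbours in several distant lineages.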